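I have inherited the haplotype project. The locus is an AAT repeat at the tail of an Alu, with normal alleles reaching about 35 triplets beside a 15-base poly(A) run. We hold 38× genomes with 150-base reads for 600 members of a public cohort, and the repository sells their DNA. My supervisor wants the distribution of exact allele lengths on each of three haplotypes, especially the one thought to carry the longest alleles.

My first impulse is to run ExpansionHunter, since 120 bases fit within a read. But spanning reads per allele are about (depth/2) × (read length − repeat length − both flanks)/read length. With 10-base flanks, I get 19 × 10/150, barely one read, and the Alu will cost me more.

At such a repeat, standard callers can disagree with long-read amplicons in most carriers of longer alleles. HipSTR often reports only the short allele, and I can't assume ExpansionHunter errs the same way. Nor can I redo just the doubtful calls, because dropout can pass for clean homozygosity. Everyone in the comparison needs long reads.

1. I will use the genomes to assign SNP haplotypes and pick informative people.
2. I will order DNA for all those selected.
3. I will run long-range PCR from unique sequence outside the Alu and record band sizes on a gel.
4. I will purify the products and aim for 3,000 nanopore reads through the repeat per person, a workable depth, though the minimum is unknown. Every sample gets the same basecalling model, since switching could shift counts by as much as the differences I am seeking.
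5. I will genotype with TRGT, keeping the repeat boundaries fixed.
6. I will inspect reads, especially where calls conflict with bands or haplotypes. Two short alleles in a long-haplotype carrier suggest dropout, though a rare recombinant is possible. PCR can also stutter and favor short products.
7. I will size a subset by capillary fragment analysis before calling counts exact. Depth cannot remove a systematic offset, and I don't know ours.

The evidence against short reads rests on one locus and two callers. If we want to substitute them later, I will first test them against validated amplicons in a few dozen people enriched for longer alleles, scoring exact agreement for both alleles, missed alleles and signed error by length.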